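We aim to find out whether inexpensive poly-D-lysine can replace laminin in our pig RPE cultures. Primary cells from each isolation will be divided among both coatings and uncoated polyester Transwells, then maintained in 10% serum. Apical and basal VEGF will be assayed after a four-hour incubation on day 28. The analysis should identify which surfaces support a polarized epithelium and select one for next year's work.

Conventional scoring would fail any surface without basal VEGF bias, and here it could wrongly fail both coatings. At this age, porcine RPE on polyester in 10% serum yields a reversed four-hour ratio on poly-D-lysine and a nearly level one on laminin. Bestrophin-1 (BEST1) is nonetheless properly basolateral on each. We will therefore proceed in the following order.

1. Membrane polarity will be assessed before any surface is eliminated. We will image BEST1 in 10 µm cryosections at 63×, divide each domain's intensity by its area, and then divide the basolateral value by the apical one. An index exceeding one will count as basolateral enrichment. It separates few surfaces, so small differences will not pick a winner.

2. VEGF will be expressed as concentration times chamber volume, and the basal:apical ratio of those amounts will appear beside the index.

3. Where amounts show no basal bias, our first follow-up will pair four-hour and 24-hour collections on the same unsectioned inserts, coated and uncoated. This is exploratory, as the cause is unsettled and secretion may really have shifted.

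4. Surfaces with basolateral BEST1 will be compared on transepithelial resistance and morphology. Comparisons will stay within each isolation, because resistance in 10% serum can swing threefold from run to run.

5. We will include our intended working condition, in which inserts receive 20 µg/mL laminin at 100 µL/cm² and serum falls from 10% to 5% three days after seeding. This gives about triple the final resistance of laminin in constant 10% serum and somewhat better survival. Roughly a fifth of cultures do not become confluent, so we will seed a quarter more than we need. This group will have its own sections, since BEST1 placement in 5% remains unconfirmed.

We will adopt laminin with reduced serum if its BEST1 is basolateral, and switch to poly-D-lysine only if that coating also passes staining and matches it in resistance and morphology.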